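An oral toxicologist would naturally assume that artificial saliva made only of salts is a neutral carrier. Yet it can sharply raise an inflammatory marker in cell monolayers, for unknown reasons, masking the product dissolved in it.

A botanist might equally trust the buffer bathing a leaf peel. Its trace calcium somehow excites nuclear calcium spikes resembling those sought after hormone treatment. Each background conceals a response by producing one like it.

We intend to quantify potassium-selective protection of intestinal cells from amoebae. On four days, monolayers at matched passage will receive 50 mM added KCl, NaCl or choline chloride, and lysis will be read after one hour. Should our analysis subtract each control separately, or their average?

Either calculation treats a large addition as zero, and so discards whatever effect it shares with the treatment.

| Background | Own effect | Conceals |
|---|---|---|
| Saliva | Inflammatory signal | Product response |
| Buffer | Spikes | Hormone response |
| Control salts | Protection | Potassium's advantage |

Both control salts stop most killing at 50 mM, by an uncertain mechanism, so either subtraction would make protection look largely nonspecific.

Collect curves instead, using no-addition wells and six doubling doses up to 50 mM. Fit each salt's half-inhibitory concentration, then divide each control's value separately by that of KCl. Report selectivity when the ratios' confidence intervals lie above one and potassium sulfate, at half the molarity, reproduces the KCl curve.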